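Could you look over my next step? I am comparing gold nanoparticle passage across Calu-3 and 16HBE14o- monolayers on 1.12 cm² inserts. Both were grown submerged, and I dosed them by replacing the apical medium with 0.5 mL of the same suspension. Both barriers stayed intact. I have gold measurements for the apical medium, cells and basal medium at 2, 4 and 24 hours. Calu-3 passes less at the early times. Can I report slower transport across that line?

Yes, provided the difference holds across independent cultures. An early lag needs extra care when aerosol lands on cells kept under air. There, each line makes its own surface liquid, and a deeper layer dilutes the particles and may delay their arrival. Your cells stayed submerged and received identical volumes on identical areas, so starting concentration and liquid height already match. You can proceed with the standard analysis.

1. Subtract the blanks and confirm that the early basal readings are quantifiable.
2. Divide basal gold by applied gold for every insert, accounting for any medium withdrawn earlier.
3. Sum the three compartments and check that recovery is similar for the two lines.
4. Plot the fraction transported against time, and estimate the difference between lines at each time with a confidence interval. Use independent cultures as your replicates.

Report the barrier readings, particle size, medium and applied concentration alongside the curves. If the gap remains, describe it as slower early passage across Calu-3 under these submerged conditions.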